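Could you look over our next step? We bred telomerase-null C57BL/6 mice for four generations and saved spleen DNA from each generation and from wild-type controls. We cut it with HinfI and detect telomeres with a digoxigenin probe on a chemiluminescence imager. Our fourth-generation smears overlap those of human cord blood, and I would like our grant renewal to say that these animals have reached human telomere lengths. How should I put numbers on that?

Overlapping smears probably mean that your mice have considerably shorter repeats than the donors. However you detect them, mouse HinfI fragments include around 10 kb of subtelomere, while human fragments include only a few. That can inflate short mouse telomeres two- to threefold, so the numbers themselves must change. Your breeding series supplies the calibration.

1. Measure the digested DNA by fluorometry, and run equal amounts from wild type and every generation on one pulsed-field gel. Repeat the shorter samples on a constant-field 0.7% gel to catch fragments under about 5 kb.
2. Denature, probe and image without saturation, since brightness must track repeat content.
3. From background-subtracted intensities ODᵢ at sizes Lᵢ, obtain I = ΣODᵢ and M = I/Σ(ODᵢ/Lᵢ).
4. Fit M = S + kI to each gel's mouse lanes. Zero signal means zero repeats, so S estimates the subtelomere. Confirm that the fits are straight and their intercepts agree.
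5. Quote M − S with its uncertainty alongside M.

Base the renewal's claim on cord blood repeat lengths, obtained by sequencing or with a separate human offset.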